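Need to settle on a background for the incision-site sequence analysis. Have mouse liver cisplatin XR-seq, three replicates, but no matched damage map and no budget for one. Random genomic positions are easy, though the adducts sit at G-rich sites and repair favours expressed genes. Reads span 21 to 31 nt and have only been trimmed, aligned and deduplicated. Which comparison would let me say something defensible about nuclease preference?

I'd use a lesion-anchored comparison within your own reads: given an adduct here, why was this bond cut rather than its neighbours? Comparing each observed cut with the other plausible cuts around the same lesion largely cancels damage frequency, expression and accessibility, with no damage map needed.

First, plot GG frequency by distance from the 3′ end, separately for each read length. Expect enrichment roughly 5 to 8 nt from that end, and let your data define the window. Keep reads with a single GG there, setting aside GGG runs and competing AG sites. Check that the ends aren't quality-trimmed or soft-clipped, exclude mitochondrial reads, and retrieve strand-oriented genomic sequence extending about 15 nt beyond each end.

Check whether the three bases just past the 3′ end match your adapter's start (often TGG) above chance, especially in short reads. Fragments lacking that adapter can amplify by mispriming on matching insert bases, which trimming then removes, creating a false cut and motif. If enriched, discard matching reads at all lengths, since their true ends are unknown.

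Then fit a conditional logistic model for each incision, with candidate bonds grouped by read. Include distance from the lesion as a categorical term, plus two or three bases on either side of the bond. Only allow candidates that would have passed your length, GG and any adapter-match filters, or the filtering itself will create a motif. Fit each mouse separately and bootstrap over genomic blocks, reporting effect sizes because almost everything will be significant.

For a simpler figure, or if too few reads survive, sample about ten GG sites per read from the same gene and strand, or nearby for intergenic reads. Match the bases flanking the GG, assign the real read's cut distances and apply identical filters. Running these simulated reads through your model is also a useful null check.

The main remaining confounder is ligation bias, which sits exactly at the cuts. Preferences in the genomic bases just outside the read are your strongest evidence, since the ligase never saw them, but adapter-like 3′ motifs remain suspect even after filtering. Excised fragments also get nibbled by exonucleases, so check that the signal holds in longer reads, around 26 nt and up. If it does, you can defend "sequence preference at inferred incision sites", though attributing it to XPF or XPG themselves would take defined substrates.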